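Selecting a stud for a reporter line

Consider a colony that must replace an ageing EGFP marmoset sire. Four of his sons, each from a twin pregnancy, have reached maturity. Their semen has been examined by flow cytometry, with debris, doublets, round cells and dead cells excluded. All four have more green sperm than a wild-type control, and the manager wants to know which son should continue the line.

The choice must rest on DNA. A non-carrier with a transgenic twin can have roughly a third of his sperm pass the fluorescence gate while his sperm DNA tests negative. Evidence for this is sparse, and its mechanism is unproven. Blood and untreated skin cannot settle the matter, because twins exchange blood stem cells in the womb.

Two PCR tests are therefore required. The first uses skin fibroblasts that have been cultured, frozen, thawed and regrown for at least five days to deplete blood-derived cells. A host gene confirms amplification, and absence of SRY in treated cultures from females with male twins confirms depletion. The second uses sperm DNA, with known positive and negative controls.

A suitable stud is positive in both. A male negative in both is not expected to transmit. Weak or discordant results call for purified sperm, as immune cells can contaminate semen.

Only then is transmission estimated, as 1 − 0.5^n for n inherited, unlinked, hemizygous insertions. Depleted fibroblasts from the offspring provide the check.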